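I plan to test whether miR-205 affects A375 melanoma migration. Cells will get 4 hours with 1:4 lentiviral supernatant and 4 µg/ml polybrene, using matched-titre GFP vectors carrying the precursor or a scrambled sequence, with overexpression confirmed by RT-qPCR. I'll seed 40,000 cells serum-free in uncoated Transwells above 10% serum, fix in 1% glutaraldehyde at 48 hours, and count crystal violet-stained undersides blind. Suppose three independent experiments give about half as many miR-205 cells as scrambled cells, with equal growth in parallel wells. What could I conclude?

I'll follow the cells from transduction to the final count. They first meet virus and polybrene, then live with an integrated vector, GFP and an extra hairpin to process. Could that burden slow them? It could, but the scrambled cells receive the same treatment at matched titre. To halve migration, the burden would have to be much greater in the miR-205 arm, yet leave growth untouched across three experiments. That seems unlikely. Any untransduced cells would tend to dilute the effect, and RT-qPCR confirms that the population overexpresses the miRNA.

Next, 40,000 cells enter each insert. They can remain on top, die, divide or cross. Forty-eight hours is long enough for unequal multiplication to matter, but a twofold gap would need about one whole extra doubling, or equivalent cell loss, which the parallel wells argue against. The serum gradient fades over that time, so I am measuring a mixture of directed and random movement, equally in both arms.

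After crossing, cells could drop into the lower well and escape my count. I would need about half the miR-205 migrants to detach selectively, which is improbable for adherent A375 cells in serum, and a glance at the well floor would reveal it. Glutaraldehyde then holds the attached cells in place, and the upper face is wiped as usual. Because I count cells, differences in crystal violet uptake per cell hardly matter.

I would conclude that miR-205 overexpression reduces A375 Transwell migration by about half under these conditions, and that neither the lentiviral procedure nor slower growth is a likely explanation. The claim concerns migration, since the membranes are uncoated, and it leaves open which targets are responsible and what endogenous miR-205 does.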